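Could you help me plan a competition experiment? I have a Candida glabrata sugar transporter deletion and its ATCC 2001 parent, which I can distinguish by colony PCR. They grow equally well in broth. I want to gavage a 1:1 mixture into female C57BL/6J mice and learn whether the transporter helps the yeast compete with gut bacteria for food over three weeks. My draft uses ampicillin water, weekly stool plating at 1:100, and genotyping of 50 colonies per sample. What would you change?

Your question concerns bacterial competitors, and ampicillin would disturb them. The mutant could look fit simply because its rivals were gone. Start with plain water.

Untreated mice can carry this yeast for three weeks at roughly 10³ CFU/g in the cecum, but that evidence comes from one facility. Elsewhere it can disappear within a week of a similar dose, for unknown reasons, so check your own mice first.

1. Pilot the parent alone in several filter-top cages of acclimated, eight-week-old females. Give standard chow and plain water from arrival, without immunosuppression.
2. Gavage 10⁸ cells once, and plate the inoculum to confirm viability. House saline controls separately.
3. Collect each mouse's stool on days 1, 3, 7, 10, 14, 17 and 21, and take the cecum on day 21. Early counts may just be passing inoculum.
4. Plate weighed samples on chromogenic Candida agar, including undiluted homogenate. Your 1:100 plates would usually be blank even in carriers.
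5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). With 50 mg in 1 mL and 0.1 mL plated, the limit is 200 CFU/g, and 10³ CFU/g gives five colonies. To genotype 50, you will need less buffer and more plates.
6. Proceed if most mice plateau and remain positive on day 21 while controls stay negative. Give the mixture at 10⁸ total cells, and compare recovered strain ratios with the input ratio. Report the fraction of mice positive for each strain alongside log CFU/g, since a defect may appear as clearance.

If the pilot fails, review viability and the detection limit, but accept that clearance may be real. Ampicillin at 1 mg/mL in the water is then a fallback, although your answer would apply to an altered microbiota.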